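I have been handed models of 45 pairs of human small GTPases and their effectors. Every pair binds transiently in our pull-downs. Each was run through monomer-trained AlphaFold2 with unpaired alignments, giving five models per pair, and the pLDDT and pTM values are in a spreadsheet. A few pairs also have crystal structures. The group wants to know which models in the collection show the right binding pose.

Sorting that spreadsheet is tempting, but interface energy separates near-native from wrong poses better. Even interface pLDDT barely beats pTM, and it approaches energy only for highly accurate models. I'll run Rosetta FastRelax with backbone and side chains constrained to their starting coordinates, ramping off, so clashes don't dominate. Then I'll sort by InterfaceAnalyzer's REF15 cross-interface energy, provisionally accepting about −16 Rosetta units or lower, even with middling confidence. Other labs' results are mixed, so I'll check the score and cutoff on our crystallised pairs first.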